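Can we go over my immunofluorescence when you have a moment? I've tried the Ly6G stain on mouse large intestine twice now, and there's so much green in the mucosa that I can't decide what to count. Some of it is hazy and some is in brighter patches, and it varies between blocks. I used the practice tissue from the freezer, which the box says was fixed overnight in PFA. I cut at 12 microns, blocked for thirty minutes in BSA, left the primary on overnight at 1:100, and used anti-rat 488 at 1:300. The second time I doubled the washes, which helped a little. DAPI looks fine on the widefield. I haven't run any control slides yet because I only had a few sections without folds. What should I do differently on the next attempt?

The likeliest cause of the haze is autofluorescence, which is strong in the green channel in colon fixed overnight. I would switch to a far-red secondary such as Alexa Fluor 647. The brighter patches may be real, since distal colonocytes express Ly6G even when healthy. Proximal epithelium has little or none, so check which segment each block contains.

First run three sections at identical exposure: no antibodies, secondary only and the full stain. Folded sections are fine for these controls.

- If the unstained section glows, it is autofluorescence, especially if the patches also appear in red. Besides changing channel, try 0.1 M glycine for 15 minutes before blocking, then TrueBlack if granules persist.
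- If the secondary adds background, it is probably binding mouse immunoglobulin in the mucosa and plasma cells. Use an anti-rat cross-adsorbed against mouse at 1:500, spin it before use, and block for an hour in 5% serum from its host species.
- If only the full stain is hazy, titrate the primary at 1:200, 1:400 and 1:800, keeping your extra washes.
- If only the full stain shows rows of cells along the surface or crypts, they are probably colonocytes. Confirm with a non-rat E-cadherin antibody.

Include spleen as a positive control, because healthy colon has very few neutrophils and your practice tissue may have almost nothing to count. Count only cells in the lamina propria or submucosa with a rim of staining around a lobed or ring-shaped nucleus, ideally confirmed with neutrophil elastase.

If background persists, try fresh tissue fixed for two to four hours and sunk in 30% sucrose. Cutting at 8 microns reduces widefield haze, and letting the block equilibrate in the cryostat for 30 minutes helps with folds.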